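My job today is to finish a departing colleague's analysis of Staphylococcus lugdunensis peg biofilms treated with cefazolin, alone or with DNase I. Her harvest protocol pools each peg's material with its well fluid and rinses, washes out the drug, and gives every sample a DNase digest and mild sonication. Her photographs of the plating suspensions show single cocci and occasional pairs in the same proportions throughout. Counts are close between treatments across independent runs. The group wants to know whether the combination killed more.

With staphylococci and a matrix enzyme, I have to ask whether one arm reached the agar in smaller clumps. That happens when the treatment separates aggregates that the harvest otherwise leaves intact. The treated arm then yields more colonies for each living cell, and a real gain in killing can look like a tie.

Here, though, everything was digested and sonicated at harvest, and the photographs show the same mix of singles and pairs in both arms. Cells per colony are comparable, so that factor cancels when I take the ratio. I have no reason to request another dispersal experiment or apply a correction.

I'll do the normal analysis. I'll average the technical replicates on the log10 scale, subtract cefazolin alone from the combination within each run, and calculate the mean difference with its 95% confidence interval across runs. If the interval covers zero, I'll write that DNase produced no detectable additional killing at this dose and exposure time. I'll include the interval so the group can see what size of effect remains possible.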